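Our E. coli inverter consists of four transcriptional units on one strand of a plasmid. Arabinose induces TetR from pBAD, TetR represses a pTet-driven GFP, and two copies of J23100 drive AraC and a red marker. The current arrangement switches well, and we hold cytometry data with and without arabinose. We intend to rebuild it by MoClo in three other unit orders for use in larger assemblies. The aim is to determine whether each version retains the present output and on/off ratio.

Reordering changes each promoter's upstream scar. RNA polymerase contacts that region, so expression can shift tenfold or more with identical parts. Translational insulators cannot prevent this, and a junction that suits one promoter may impair another.

We will first estimate tolerance. A reporter at B times autofluorescence falls to 1 + (B - 1)/f after an f-fold loss, and we will assume f = 10 until measured. Arrangements that already perform adequately need no screening. Otherwise, we will preserve the original junctions or insulate as follows, preferably at every promoter. Spacers merely designed to be neutral are too unreliable to use untested.

1. We will measure a fluorescent reporter for each promoter behind every planned junction. Its original junction sets the target, and its worst junction hosts the library.
2. We will insert 36 random bases between scar and promoter by inverse PCR, using two 5'-phosphorylated primers that each carry 18 degenerate bases, followed by DpnI digestion and blunt ligation. Limited evidence suggests that shorter spacers are less consistent.
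3. We will measure about two 96-well plates per library by flow cytometry and compare geometric means with the reference. Both pBAD and pTet will be read induced and uninduced, with their regulators present.
4. We will select clones matching the target, then retest and sequence them. If none match, we will change the promoter or ribosome binding site.
5. Each spacer and promoter will thereafter move as one part. The two J23100 copies will receive different spacers to limit recombination.
6. We will assemble all three orders and check that expression and induction ratios remain near their targets.

The last check is essential because polymerase can contact DNA beyond the spacer. Support for this approach covers only a few promoters on E. coli plasmids, and opposing orientations and downstream interactions remain unvalidated.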